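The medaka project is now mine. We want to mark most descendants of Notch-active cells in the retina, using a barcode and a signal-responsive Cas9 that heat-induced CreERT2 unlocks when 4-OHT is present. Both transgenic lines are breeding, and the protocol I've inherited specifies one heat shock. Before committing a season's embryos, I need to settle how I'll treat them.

Weak induction could make signalling lineages look silent. In the zebrafish Notch recorder, one shock leaves most brain barcodes unedited, and three spaced far apart hardly improve the gel. An early shock plus sixteen cycles (25 minutes at 37°C, 45 at 28.5°C) edits most, with larger deletions.

That gain isn't established for medaka, so I'll divide one clutch between our protocol and the whole cycling schedule, matching 4-OHT. At three days I'll sequence eyes from several double carriers per group, ignoring Cas9 fluorescence. Their edited fractions will decide which treatment I adopt.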